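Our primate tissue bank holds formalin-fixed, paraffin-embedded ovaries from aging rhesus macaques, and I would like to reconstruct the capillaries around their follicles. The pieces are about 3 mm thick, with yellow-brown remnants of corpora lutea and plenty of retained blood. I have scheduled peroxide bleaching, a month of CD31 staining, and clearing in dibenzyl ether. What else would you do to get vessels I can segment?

Add a copper soak before the antibodies, because pigment can survive bleaching and copper given afterward would also dim CD31. Once the peroxide is washed out, apply 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours away from light. Follow with two hourly PBS washes and one overnight. The quenching lasts for weeks.

The evidence is qualitative, comes from human blocks, and is inconsistent across labs. Pilot treated, untreated, and no-primary ovary pieces at fixed settings, looking for lower background with undiminished background-subtracted staining at rim and core.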